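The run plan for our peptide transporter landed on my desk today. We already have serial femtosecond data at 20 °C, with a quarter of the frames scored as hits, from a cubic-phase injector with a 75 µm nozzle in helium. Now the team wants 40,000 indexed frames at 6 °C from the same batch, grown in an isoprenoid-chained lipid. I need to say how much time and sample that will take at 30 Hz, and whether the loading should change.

The standard calculation carries the warm hit rate over, since the nozzle and crystal density are the same. Its weakness is that the thickness of lipid in the beam can change. Cooling can stiffen the phase so that it comes out broader and builds into lumps instead of being broken off by the pulses. I could see about twice the hits, with a lower share indexing but more indexed frames in total.

First, I will confirm that our mixture is still cubic at 6 °C. Some isoprenoid lipids hold to about 0 °C, while monoolein can crystallize below about 17 °C. If ours crystallizes, none of this applies.

Second, and most important, I will film the interaction point during exposure at both temperatures, because beam-off footage misses much of the thickening. Lumps fluctuate, so I need dozens of readings for each mean diameter. Cold divided by warm gives r.

Third, assuming randomly scattered crystals, I have λ = −ln(1 − 0.25) = 0.29 crystals per warm shot. The cold hit fraction should be near H = 1 − exp(−rλ), which is 44% if r is 2.

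Fourth, the proportion of hits holding one crystal is −(1 − H)ln(1 − H)/H, or 74% in that case. Indexing far beneath this would send me looking for false hits or damaged crystals.

Fifth, I will budget on indexed frames per shot, here about 0.32 against 0.22 warm. That means 125,000 shots, or about 70 minutes, and multiplying by the flow rate gives the volume. I will leave the loading alone and try multi-lattice indexing before any dilution, as single-crystal yield rises until about 63% hits.

Sixth, I will inspect unindexed hits for overlaps and compare merges of equal size. A diffuse band near 4.6 Å shows fluid chains without proving a cubic phase, while sharp wide-angle rings mean solid lipid or ice.

Support for this forecast is limited, so a brief cold pilot will have the final word.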